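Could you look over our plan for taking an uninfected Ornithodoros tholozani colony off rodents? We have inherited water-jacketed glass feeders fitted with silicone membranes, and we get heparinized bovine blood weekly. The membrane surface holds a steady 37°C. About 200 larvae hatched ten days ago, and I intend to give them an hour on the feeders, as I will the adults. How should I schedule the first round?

Keep the feeders for older stages, and feed the larvae by immersing them in blood overnight. They appear too small to attach and feed through a membrane, and good temperature control does not remove that barrier.

Hold them in darkness at 25°C and 80% relative humidity until 14–32 days after hatching, which lets you start in four days. Check that the heparinized blood is at most a week old and PCR-negative for Borrelia. Put five larvae directly into 100 µL in a 1.5 mL conical microcentrifuge tube, and leave it overnight in a 35°C water bath.

Next morning, remove the blood, wash the larvae three times with phosphate-buffered saline, and dry them on tissue. Return engorged larvae to the holding conditions in individual tubes, each with two lid holes covered from inside by breathable tape. Offer the rest another meal a week later.

The best immersion time is unknown, so begin with a few tubes and record hours, engorgement, deaths and moults. Scale up once you have nymphs.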